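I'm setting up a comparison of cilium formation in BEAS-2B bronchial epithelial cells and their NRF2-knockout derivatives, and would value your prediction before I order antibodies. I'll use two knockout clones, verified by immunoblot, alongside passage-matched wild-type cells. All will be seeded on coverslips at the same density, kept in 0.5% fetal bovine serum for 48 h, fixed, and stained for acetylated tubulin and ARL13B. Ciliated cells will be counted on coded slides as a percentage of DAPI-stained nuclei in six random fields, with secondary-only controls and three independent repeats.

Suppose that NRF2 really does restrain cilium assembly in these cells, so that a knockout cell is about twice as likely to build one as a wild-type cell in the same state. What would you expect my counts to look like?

Cilia mostly form in non-dividing cells, so I first wonder whether the knockouts could score higher just by cycling less. But all your cultures start at the same density and spend 48 hours in low serum, which pushes both genotypes towards rest. Arrest may be incomplete in BEAS-2B, but erasing or imitating a twofold effect would take a roughly twofold difference in the non-dividing fraction, which seems unlikely under those shared conditions.

I'd therefore expect both knockout clones to show about twice the wild-type percentage of cells with an ARL13B-positive, acetylated-tubulin-positive cilium. If wild type gave 15%, for example, the knockouts should give roughly 30%, with some scatter between clones and repeats.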